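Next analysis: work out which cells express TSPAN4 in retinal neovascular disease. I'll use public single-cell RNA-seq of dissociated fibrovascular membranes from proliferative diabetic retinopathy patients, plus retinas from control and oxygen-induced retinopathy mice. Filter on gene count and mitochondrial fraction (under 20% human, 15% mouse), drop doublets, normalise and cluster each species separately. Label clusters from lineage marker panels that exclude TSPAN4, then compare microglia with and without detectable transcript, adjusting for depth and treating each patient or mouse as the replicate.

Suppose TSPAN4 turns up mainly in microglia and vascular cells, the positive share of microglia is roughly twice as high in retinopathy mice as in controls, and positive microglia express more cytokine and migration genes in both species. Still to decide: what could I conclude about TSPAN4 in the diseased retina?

Your TSPAN4 transcript starts in an intact cell, and its first chance to go missing is dissociation, which shears off processes and leaves extracellular material, including any migrasomes, behind. The cell body retains the RNA you need to identify expressing cells. Digestion can also induce cytokine genes in microglia, but to explain your pattern it would have to raise TSPAN4 as well, preferentially in diseased tissue. That is a less likely explanation if the mouse groups were processed alike, and an immediate-early gene score would help reveal it.

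At capture, RNA from broken vascular cells could enter microglial droplets. Enough to double the positive share should bring transcripts such as CLDN5 or RGS5 along too, and it would not readily explain higher cytokine expression. Most molecules then go uncaptured, so some negative cells really express TSPAN4. RNA-rich cells could look positive for everything, but your depth adjustment addresses that, provided it also covers the comparison of positive shares.

Finally, the surviving counts receive a cell label. Excluding TSPAN4 from the panels avoids circularity. Human fibrovascular membranes contain recruited macrophages that resemble microglia, so call those cells microglia/macrophages unless your markers separate them. This affects their name more than the association.

You could conclude that TSPAN4 is transcribed mainly by microglia and vascular cells among the cells recovered, that it is detected in about twice the share of microglia in mouse retinopathy, and that it is associated with a more inflammatory, migration-related microglial expression state in both species. The increase over controls is established only in mice, since you have no healthy human comparator. That makes microglial TSPAN4 a reasonable candidate to pursue, with tissue staining to locate the protein and perturbation to test whether it contributes to migration or neovascularisation.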